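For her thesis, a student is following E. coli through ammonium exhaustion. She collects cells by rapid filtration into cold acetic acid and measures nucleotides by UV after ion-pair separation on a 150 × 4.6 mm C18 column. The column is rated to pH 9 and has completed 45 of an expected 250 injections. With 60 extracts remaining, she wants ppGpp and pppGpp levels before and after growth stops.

**Can she assume that the column is still fit for this purpose?**

No. Splitting of ppGpp can begin around injections 30–50, and counting only the sharp portion underestimates it. Divalent metal accumulation is inferred from EDTA's ability to reverse the splitting, although it is unproven. She should inspect a ppGpp standard now and at ten-injection intervals.

**What maintenance does she need?**

She needs a chelator, because ordinary solvents barely shift metals. Initially every 20–25 injections, she should apply 5% acetonitrile (20 mL), 50 mM EDTA at pH 8.0 (20–30 mL), and, without delay, 5% acetonitrile again (30 mL). She finishes with her organic wash and restores the ion-pair reagent until retention stops drifting.

**Does a restored standard peak guarantee her measurements?**

It does not. Extract background can obscure ppGpp, particularly before starvation, and pppGpp may never show. If extracts spiked to anticipated levels fail, both belong on a strong anion-exchange column, eluted with 0.36 M ammonium phosphate (pH 3.4, 2.5% acetonitrile) and monitored at 252 nm.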